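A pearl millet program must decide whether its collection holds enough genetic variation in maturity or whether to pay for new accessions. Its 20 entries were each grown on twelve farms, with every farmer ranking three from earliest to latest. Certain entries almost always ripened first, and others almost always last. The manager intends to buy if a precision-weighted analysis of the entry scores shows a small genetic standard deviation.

1. Why might the manager buy unnecessarily?

Consistently early or late entries have enormously uncertain scores. They receive almost no weight, so the genetic SD tends to come out too small.

2. What replication would support the decision?

Roughly 30 farms per entry generally suffice when genetic SD is below twice residual SD. Greater spreads may require over 100.

3. What should happen before buying?

Plot score quasi-variances against scores, and simulate the design with SDs exceeding the estimate. If the tails explode or bias appears, retain every entry and add farms.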